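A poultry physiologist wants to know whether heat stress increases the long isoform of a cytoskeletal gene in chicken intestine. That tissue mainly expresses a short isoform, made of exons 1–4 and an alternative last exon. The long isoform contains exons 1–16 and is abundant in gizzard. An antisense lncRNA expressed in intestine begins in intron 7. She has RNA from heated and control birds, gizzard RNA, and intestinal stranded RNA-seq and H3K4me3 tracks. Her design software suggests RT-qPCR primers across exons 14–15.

**Question 1. Why might the suggested primers give the wrong answer?**

The antisense promoter may also drive a sense RNA whose unannotated first exon splices onto exons 8–16. The primers would then measure both RNAs together. If the extra RNA is abundant and steady, a large rise in the long isoform will look small. The templates have the same orientation and yield identical amplicons, so strand-specific reverse transcription, melt curves and product sequencing cannot distinguish them. Gizzard will reveal nothing wrong if its internal promoter is silent.

**Question 2. How should she design the assay?**

The essential choice is a forward primer upstream of the internal promoter, in the host gene's direction. She should locate that promoter with H3K4me3 and map the short isoform's last exon, relying on positions because exon numbering varies. Next she should look for sense reads resuming beside the promoter and a new exon splicing into the host. All exons after such a splice count as shared, and she should assume sharing if coverage is inadequate.

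She can then amplify from exon 4 into exon 5, a junction missing from the short form. Alternatively, exon 7 into exon 8 bridges the promoter and shows that transcription continued through it. The product must be spliced, since antisense transcripts can run farther than annotated.

**Question 3. How can she check the result, and what can she claim?**

She should run her assay and the distal one, calculating Q = E^(Cq of gizzard − Cq of intestine) for each. E is the amplification factor per cycle, which is 2 for perfect doubling. A far higher distal Q points to an internal start. She can confirm it with 5′ RACE or a primer in the new exon, and check protein size by western blot.

Her junction may include intermediate isoforms, so identifying the full-length form takes long reads, long-range PCR or protein evidence. The evidence for this mechanism comes from mouse cardiac Trdn. If her locus makes no internal sense RNA, exons 14–15 remain suitable.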